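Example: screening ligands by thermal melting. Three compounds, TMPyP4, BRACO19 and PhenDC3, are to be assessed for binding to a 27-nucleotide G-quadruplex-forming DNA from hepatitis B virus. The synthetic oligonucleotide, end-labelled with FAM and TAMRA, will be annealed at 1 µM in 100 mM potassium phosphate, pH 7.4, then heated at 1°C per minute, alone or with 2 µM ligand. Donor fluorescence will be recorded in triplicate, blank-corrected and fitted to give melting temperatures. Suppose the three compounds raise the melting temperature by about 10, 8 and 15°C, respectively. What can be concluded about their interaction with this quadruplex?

Your readout responds to how strongly FAM is quenched, chiefly by nearby TAMRA. As the quadruplex unfolds, the ends separate and donor fluorescence rises. A ligand that prefers the folded state moves that transition to a higher temperature, whereas a compound that doesn't interact should leave the midpoint essentially where it was.

The compounds could also affect the light directly, particularly TMPyP4, which absorbs visible light and can quench fluorophores. At 2 µM, however, inner filtering should be small, and constant quenching changes the curve's height without moving its midpoint. Temperature-dependent quenching can distort a fit, but producing shifts of 8 to 15°C would probably leave visibly odd baselines or transitions. With well-formed melting curves, this is an unlikely explanation.

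You might also wonder whether the ligands bind only because the dyes are there. Labels can alter quadruplex stability and offer extra stacking contacts, so they could affect the exact shifts. To overturn the conclusion, though, they would have to supply nearly all the preferential binding for three chemically different compounds. All three are established ligands of unlabelled quadruplexes, with large cationic aromatic surfaces suited to G-quartets, and your potassium buffer strongly favours quadruplex folding. If they had no affinity for this DNA, I would expect small or erratic shifts. Melting the unlabelled sequence by circular dichroism could refine the numbers, but the basic interpretation doesn't depend on it.

You can conclude that all three compounds bind and stabilise this quadruplex in vitro. PhenDC3 gives the greatest stabilisation under these conditions, followed by TMPyP4 and BRACO19, whose 2°C difference is too small to make much of. The shifts are not affinity constants, and they don't establish binding mode, selectivity over duplex DNA or activity in infected cells.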